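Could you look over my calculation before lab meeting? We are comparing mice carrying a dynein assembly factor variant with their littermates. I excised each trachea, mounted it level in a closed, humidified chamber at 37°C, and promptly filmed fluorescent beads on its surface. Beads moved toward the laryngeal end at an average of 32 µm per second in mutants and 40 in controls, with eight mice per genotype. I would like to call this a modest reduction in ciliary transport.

Dismissing your result as disguised ciliary paralysis would be a mistake. That concern arises in breathing mice, where exhalation can sustain about 80% of normal clearance despite immotile cilia. Reports vary between labs, so check any future live measurements against freshly euthanized animals.

Your tracheas were excised and enclosed, with no breath passing through them. Go ahead and average bead speeds within each mouse, compare genotypes using mice as replicates, and report 100 × 32/40 = 80% of control transport. Add a confidence interval to show whether the reduction is distinguishable from zero.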